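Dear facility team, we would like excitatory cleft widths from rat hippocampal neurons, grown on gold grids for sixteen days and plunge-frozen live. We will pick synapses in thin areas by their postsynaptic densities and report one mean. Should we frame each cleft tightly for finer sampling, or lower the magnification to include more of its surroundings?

Fixation artefacts needn't concern you, since the cells are frozen live. Picking junctions by appearance and pooling them did make me pause, because structures torn from cells can look sound and stay attached at an altered spacing.

In homogenates, terminals left with an open postsynaptic patch can have clefts near 40 nm, about 30% above the intact 31 nm, despite a normal density. Sealed ones stay near 32 nm and are measured separately as a control, so a view of the whole membrane is valuable there.

Those patches arise during isolation, however, and your neurons are frozen whole where they grew. Each postsynaptic membrane still belongs to its cell, leaving no classes to separate. Frame the clefts tightly and pool the widths as planned.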